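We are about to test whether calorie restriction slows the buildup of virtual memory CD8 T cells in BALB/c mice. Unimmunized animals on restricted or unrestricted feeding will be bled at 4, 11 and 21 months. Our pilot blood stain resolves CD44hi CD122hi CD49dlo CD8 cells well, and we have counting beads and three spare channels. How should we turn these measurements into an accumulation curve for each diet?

Events land in your gate because they share three surface markers, and in C57BL/6 spleen two populations do so. Ly49− virtual memory cells (TVM) accumulate throughout life. Ly49+ CD8 regulatory cells (Tregs) peak at roughly 10–12 months and then decline. A pooled curve could thus exaggerate the rise to your second bleed and flatten the rise to your third.

Their requirements also differ. Only TVM appear to need T-bet, and TGF-β supports Tregs while restraining TVM. The mixture therefore varies with genotype, and you cannot assume that diet affects both equally.

1. Validate the split first. Results from different groups conflict, Ly49 receptors vary among strains, and blood may differ from spleen. Run the next three steps on both tissues from spare young and middle-aged BALB/c mice, with C57BL/6 spleen as a reference.
2. Put clone 14B11, against Ly49C/F/I/H, in a free channel. To catch cells it misses, add Ly49A and Ly49G2 antibodies that recognize your strain's alleles.
3. Gate live single CD3+ CD8β+ lymphocytes, followed by CD44hi and then CD122hi CD49dlo. Divide these by Ly49, judging negative staining from naive CD8 cells and positive staining from NK cells.
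4. Fix an aliquot and look for strong Helios enrichment on the Ly49+ side. Foxp3 is no substitute. Call the fraction Treg-enriched only if this check succeeds, and otherwise report it by phenotype.
5. At every bleed, measure each animal's Ly49+ fraction, f. This matters most, because a baseline value will not hold as the mice age.
6. Calculate TVM frequency as the conventional frequency × (1 − f). Use the beads to report both fractions per microliter, and add cells per spleen at the endpoint.
7. Plot both populations for each diet, and answer your question from the Ly49− curves. Enroll extra animals, since mice beyond 20 months vary widely.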